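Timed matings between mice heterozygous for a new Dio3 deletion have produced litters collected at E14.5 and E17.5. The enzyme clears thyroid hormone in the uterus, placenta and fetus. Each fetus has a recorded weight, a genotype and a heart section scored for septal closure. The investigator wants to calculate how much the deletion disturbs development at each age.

Each measurement reflects both a fetus's genes and the pregnancy it occupies. Call the null mean K, the wild-type littermate mean L, and the mean from wild-type parents W. Then K − W = (K − L) + (L − W).

Intercrosses supply only the first bracket. The second holds any delay or malformation that reaches wild-type littermates too, and ignoring it assumes it is zero.

Obtain W from simultaneous wild-type × wild-type matings of matched colony mates. Estimate both brackets separately at each age, treating litter as a random effect.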